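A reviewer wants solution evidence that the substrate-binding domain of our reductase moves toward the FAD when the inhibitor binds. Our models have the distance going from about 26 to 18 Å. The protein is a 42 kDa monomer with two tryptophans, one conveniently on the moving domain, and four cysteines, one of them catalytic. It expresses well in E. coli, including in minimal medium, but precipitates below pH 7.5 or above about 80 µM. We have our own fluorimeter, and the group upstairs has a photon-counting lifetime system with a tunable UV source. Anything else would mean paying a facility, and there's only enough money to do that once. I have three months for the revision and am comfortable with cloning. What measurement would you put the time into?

I'd measure tryptophan-to-FAD energy transfer on the lifetime system upstairs. The Förster distance is typically in the low to mid 20s of Å, and taking 24 Å, your movement would raise the efficiency from roughly 40% to 85%. It needs only dilute protein and leaves your cysteines alone.

1. Spend the first month on mutants. Replace the stationary tryptophan with phenylalanine to make the reporter, and make the converse mutant as a control that should barely respond. Check activity, inhibitor binding and FAD occupancy. Also make a version with its only tryptophan elsewhere on the moving domain, since agreement between sites argues against local quenching or reorientation. Scan its tryptophan-free parent at matched concentration, pH and settings, because some protein tyrosines ionize near pH 8, and tyrosinate absorbs at 295 nm and emits near 340 nm. If that emission is negligible, carry on. If it is substantial and survives further purification, consider incorporating 7-azatryptophan into the reporter using a tryptophan auxotroph, then exciting at 310 to 320 nm and detecting at 380 nm. Confirm that unlabelled protein gives no band there, recheck activity and recalculate the Förster distance.

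2. While cloning, record the inhibitor's absorbance and fluorescence. Absorbance around 320 to 380 nm could make it an acceptor itself. If that is substantial, use a transparent analogue or go straight to the facility.

3. In month two, measure decays with and without saturating inhibitor. Start with 5 µM protein at pH 8 and 20 °C, with matched solvent, 295 nm excitation and 340 nm emission for ordinary tryptophan, and magic-angle polarisation. Collect at least 10,000 peak counts on three preparations. Remove free FAD just beforehand, and watch for a long component from apoprotein.

4. Compare amplitude-weighted lifetimes, which should shorten on closure. Distances also require a donor-only reference, such as apoprotein, provided it stays folded and binds inhibitor. Present them as approximate, because the orientation factor is uncertain.

Keep the facility money until about week seven, but ask about scheduling now. If the lifetimes are ambiguous, I'd spend it on SEC-SAXS with and without inhibitor, provided curves calculated from your models differ measurably. Your limit of about 3.4 mg/mL may favour batch measurements at a synchrotron, which avoid column dilution. If the predicted curves are too similar, DEER is better and works below 80 µM, but it needs two spin labels and a way around the catalytic cysteine.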